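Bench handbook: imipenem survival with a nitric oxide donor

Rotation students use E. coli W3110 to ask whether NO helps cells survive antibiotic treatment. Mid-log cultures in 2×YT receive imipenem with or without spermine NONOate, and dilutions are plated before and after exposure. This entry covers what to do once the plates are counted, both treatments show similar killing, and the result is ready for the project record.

Rich broth can hide protection by NO, apparently because cells retain the proton motive force that killing requires. Before recording a negative result, do the following.

1. Repeat growth and treatment in both 2×YT and minimal medium with 0.4% glucose, at unchanged doses, because protection may emerge only in the latter.
2. Include nonlethal CCCP, about 50 µM, with and without imipenem, to show that protection is detectable.
3. Read 1 µM DiSC3(5) fluorescence after 15 minutes of NO against untreated and depolarized references, since dose alone cannot establish depolarization.
4. Record each result with its medium, because the answers may differ.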